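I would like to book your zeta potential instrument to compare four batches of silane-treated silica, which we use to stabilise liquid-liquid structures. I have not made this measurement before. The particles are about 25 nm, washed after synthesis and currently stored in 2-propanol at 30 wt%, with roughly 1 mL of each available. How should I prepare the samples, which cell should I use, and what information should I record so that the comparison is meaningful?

Use a folded capillary cell and measure all four in the same aqueous medium, provided they stay dispersed.

- Dilute 10 µL of stock into about 3 mL of filtered 1 mM KCl, giving roughly 0.1 wt%. Sonicate briefly and match the pH, for example to your working value.
- Check size by DLS first. If any batch aggregates, use 50:50 2-propanol/water for all four, with a solvent-compatible dip cell and that mixture's viscosity, permittivity and refractive index.
- Measure three preparations per batch at 25 °C, avoiding bubbles.
- Record pH, conductivity, concentration, size, time since dilution, mobility and the conversion model, since Smoluchowski is inaccurate at this size.
- Note each batch's last water wash pH, which affects charge even in 2-propanol and can change domain size in surfactant-free solvent-transfer bijels. Matching pH can hide this, so if the washes differed or weren't measured, also compare mobility in 2-propanol with the dip cell.

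Allow half a day and bring untreated silica as a reference. Similar zeta potentials don't guarantee similar wettability, so check that separately.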